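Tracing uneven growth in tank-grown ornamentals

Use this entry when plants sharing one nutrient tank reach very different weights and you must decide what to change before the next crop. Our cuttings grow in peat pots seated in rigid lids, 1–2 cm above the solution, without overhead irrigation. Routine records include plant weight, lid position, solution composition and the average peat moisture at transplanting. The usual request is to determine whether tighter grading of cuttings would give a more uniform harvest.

These weights come from plants that share a solution but may have very different amounts of water in their peat. Pots lose water until roots cross the gap. If three or more roots then cling together, they can wick enough solution to maintain over 70% water by volume, leaving little air. Other pots may remain dry. The transplanting average misses this divergence, so establish each pot's condition before blaming the cuttings.

1. Measure the gap and pot height, and inspect the roots in position. Height matters because connected peat approaches a suction of only 0.1 kPa per centimetre above the liquid, so short pots can nearly saturate. Lifting can create bundles that were not there.
2. Label each plant as having no roots in solution, separate roots, or a continuous wet bundle. Take most care here, because the channels between touching roots carry the water.
3. Provisionally treat bundled pots as roughly 70% water or more, and unconnected pots as drying, perhaps below 30%. Measure those with separate roots, because appearance does not settle their moisture.
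4. Oven-dry samples from each class early and after establishment, since connections change as roots grow. Calculate percent water as 100 × grams lost / pot volume in cubic centimetres.
5. Tabulate frequency, moisture and plant weight by class, noting which had a capillary connection. Pooling would hide any association between wetness and growth.
6. Separate a few bundles and leave others alone. Drying in the separated pots supports wicking as the water source. This check matters because the guide percentages come from limited observations.
7. If weight follows class, investigate uneven wetting before relying on tighter grading. Check peat packing too, because the effects of wetness and compaction on growth have not been disentangled.

Expect less wicking with tap-rooted plants, larger gaps or water-repellent peat. Rule out overfilled tanks, which can wet pots directly.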